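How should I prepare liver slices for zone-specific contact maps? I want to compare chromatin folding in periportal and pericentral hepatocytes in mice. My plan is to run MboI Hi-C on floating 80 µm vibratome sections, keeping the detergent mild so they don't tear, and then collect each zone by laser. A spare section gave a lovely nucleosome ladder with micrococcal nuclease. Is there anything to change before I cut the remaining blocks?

**Best answer:** Your ladder came from a different enzyme than the one that will make your library. Micrococcal nuclease can digest sections in which MboI cuts poorly, possibly because it is smaller. The ladder checks fixation, but it cannot tell you that 80 µm will work.

Cut at 8–10 µm, about one nucleus thick. The strength you need comes from fixing small blocks in 1% paraformaldehyde for 4 h at 17°C, followed by a glycine quench. You can then be much less gentle. After lysis, give the sections 1.2% SDS for 1 h at 65°C and 1% Triton X-100 for 15 min at 37°C, then digest overnight with MboI at 37°C.

The cutoff has limited evidence behind it, so try a few thicknesses from one block with MboI itself. On a gel, you want a shorter smear after digestion and a sharp, high band after ligation.

Many nuclei will be sliced, so count two profiles as one cell and collect at least 600 or so profiles per zone.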